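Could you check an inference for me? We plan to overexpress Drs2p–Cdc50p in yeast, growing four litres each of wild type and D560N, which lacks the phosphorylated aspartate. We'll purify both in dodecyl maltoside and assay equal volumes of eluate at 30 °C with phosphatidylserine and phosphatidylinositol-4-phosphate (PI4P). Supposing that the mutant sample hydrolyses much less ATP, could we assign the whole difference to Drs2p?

Your inference needs the substitution to remove catalysis and nothing else. But the parts of a protein often serve several purposes, and when one change disables two of them, the intended one gets all the credit. ATG2A, for example, both holds membranes together and passes lipids between them. Mutants meant to stop the passing can also hold poorly, so their failure in cells doesn't prove that transfer is required.

Your second casualty is the supply of protein. Any contaminating ATPase that travels with the complex would dwindle along with it, and you would count its activity as Drs2p's.

So no, you couldn't. D560N sharply lowers expression, and hence yield, of both Drs2p and Cdc50p. Weaker association between them may be responsible, though that is unproven. Use the dephosphorylation mutant E342Q, which is inactive but keeps Cdc50p and purifies at wild-type levels. In a pilot, compare both subunits in eluates representing equal culture volumes. Then assay each preparation with and without PI4P, keeping phosphatidylserine present, and assign only the stimulated part to Drs2p. E342Q should show a similar background and no stimulation.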